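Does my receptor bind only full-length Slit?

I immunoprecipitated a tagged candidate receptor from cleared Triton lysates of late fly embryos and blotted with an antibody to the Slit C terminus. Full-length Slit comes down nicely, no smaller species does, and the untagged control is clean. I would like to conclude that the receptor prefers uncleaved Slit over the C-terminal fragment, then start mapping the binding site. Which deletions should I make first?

Hold off on deletions and look at your input lane. If the fragment was absent there, the pull-down never tested its binding. Its absence would not measure cleavage either, since a cleared lysate can contain plenty of full-length Slit while leaving a fragment behind.

Start by examining the input at both 80 and 40 kDa. The fragment can be obvious near 80 kDa in 0.5% NP-40 without collagenase. It can also be rarely detectable in 1% Triton, yet emerge near 40 kDa after collagenase. Nobody knows why labs differ, and the buffers have not been compared directly, so establish what happens in your hands.

Probe for the N terminus too, because a band around 150 kDa indicates cleavage. Verify an 80 kDa candidate using amontillado protease mutants, which should almost eliminate it.

If both sizes are missing, test recovery before assuming degradation:

1. Break up about 75 embryos in 500 µL of M3 medium using roughly six strokes of a loose Dounce pestle, without twisting. Adjust the strokes until blots of the medium show Slit but no tubulin from damaged cells.
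2. Centrifuge for five minutes at 4,000 × g. Blot the medium, using a cutoff well below 40 kDa if you concentrate it.
3. Wash the cells with PBS, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Leave for 20 minutes at room temperature beside a matched enzyme-free tube.
4. Centrifuge for seven minutes at 4,000 × g, then blot supernatants and lysed pellets.
5. Separately, extract the detergent-insoluble pellet in hot SDS, and confirm that collagenase does not generate the fragment from soluble full-length Slit.

A digestion-dependent band fits matrix retention without proving it. Repeat the pull-down once the input contains the fragment, bearing in mind that digestion might itself change binding.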